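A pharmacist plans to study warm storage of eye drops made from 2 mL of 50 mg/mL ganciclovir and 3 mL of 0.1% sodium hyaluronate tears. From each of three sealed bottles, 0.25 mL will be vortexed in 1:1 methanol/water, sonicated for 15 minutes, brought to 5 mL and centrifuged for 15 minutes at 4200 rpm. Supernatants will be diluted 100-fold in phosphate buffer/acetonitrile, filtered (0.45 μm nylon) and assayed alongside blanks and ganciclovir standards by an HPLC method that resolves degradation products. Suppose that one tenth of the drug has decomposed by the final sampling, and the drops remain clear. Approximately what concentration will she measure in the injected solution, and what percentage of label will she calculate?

I start with 100 mg of ganciclovir in 5 mL, so the label strength is 20 mg/mL. A 0.25 mL sample initially holds 5 mg, which becomes 1 mg/mL in the extract and 10 µg/mL after the 100-fold dilution.

Could hyaluronate hold some back? The drops contain 0.6 mg/mL of polymer, so the sample has 0.15 mg, roughly 0.4 µmol of disaccharide units, against about 18 µmol of remaining drug. Even if every unit carried one molecule into the pellet, the loss would be only about 2%. Real binding should be much weaker, because the polymer is anionic and the drug is anionic or neutral during extraction. A small molecule also diffuses out of a 100 µm blob of polymer in seconds, against 15 minutes of sonication.

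Next I check solubility. Neutral ganciclovir dissolves to only roughly 3 mg/mL in water, so these drops rely on being the alkaline sodium salt. But they remain clear, and the extract, at 0.9 mg/mL, should stay dissolved even if its pH falls. The final dilution is hundreds of times below the aqueous limit.

The nylon filter meets the smallest amount of drug, about 9 µg per millilitre, so a 5% error in a 2 mL portion would require it to retain nearly 1 µg. That can happen with hydrophobic or strongly acidic compounds, but is unlikely for this small, very polar molecule in buffer, especially with the usual discard of the first filtrate.

None of these losses should rival the decomposition, and the method separates the degradation products from the parent peak. I expect her to measure about 9 µg/mL in the injected solution. Multiplying by the overall 2,000-fold dilution gives 18 mg/mL, or about 90% of label.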